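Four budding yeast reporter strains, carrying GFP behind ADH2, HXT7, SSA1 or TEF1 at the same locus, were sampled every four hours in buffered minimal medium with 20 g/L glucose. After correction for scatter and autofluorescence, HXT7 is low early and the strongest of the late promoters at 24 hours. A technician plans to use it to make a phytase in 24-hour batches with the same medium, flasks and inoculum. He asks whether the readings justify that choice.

**Question 1. How do these readings arise?**

GFP accumulates as the cells consume glucose, exhaust it and turn to their own ethanol.

**Question 2. When would a reporter ranking fail to transfer?**

It can fail when measured on ethanol alone, which greatly overstates what ADH2 delivers after glucose exhaustion in minimal medium. His readings already follow the production batch through that transition, so the mismatch is absent.

**Question 3. What should he do?**

He should proceed with HXT7, then confirm growth and phytase titre against the runner-up as usual.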